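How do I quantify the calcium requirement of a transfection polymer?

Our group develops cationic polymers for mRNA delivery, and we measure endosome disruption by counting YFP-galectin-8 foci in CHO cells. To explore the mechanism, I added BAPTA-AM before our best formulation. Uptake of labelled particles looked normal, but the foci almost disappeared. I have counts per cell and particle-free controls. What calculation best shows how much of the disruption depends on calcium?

Foci form when an endosome tears, exposes its inner glycans, and accumulates galectin from the cytosol. Your count therefore reflects both the tear and the cell's ability to recruit the reporter. Although galectin-8 binds glycans without calcium, its recruitment in cells can rely on calcium escaping locally. BAPTA-AM could thus abolish foci while your polymer disrupts just as many endosomes. Subtracting particle-free controls cannot recover the missing signal.

Measure disruption with galectin-3, which can still be recruited in chelated cells.

1. Set up vehicle, BAPTA-AM and the same concentration of EGTA-AM, all with and without particles. EGTA is slower and tends to spare fast, local signals.
2. Immunostain your reporter cells for endogenous galectin-3 and an endosomal marker, using antibodies that recognise the hamster proteins.
3. Adjust particle dose and timing until the vehicle group has a clear galectin-3 response below saturation.
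4. Segment the channels independently, never restricting galectin-3 detection to YFP foci. Tally endosomes with galectin-3 alone, galectin-8 alone and both.
5. Let D be all galectin-3-positive endosomes per cell, or their fraction of all endosomes if numbers differ. Calculate ΔD = mean D with particles − mean D without, and compare treatments, paired by independent experiment.
6. Present galectin-8 as a separate response, including the proportion of galectin-3-positive endosomes that carry it. A combined score would inherit its bias.

If ΔD holds or increases as YFP foci disappear, suspect lost recruitment. If both decrease, confirm reduced disruption by measuring release of preloaded dextran. That assay is also needed if your polymer makes small holes, because galectin-3 favours extensive damage. LysoTracker is a weaker check because it responds to pH.

This calcium dependence is known from immunostained macrophage phagosomes. Its mechanism is unresolved, and off-target chelator effects remain possible. Your co-stain will show whether it extends to polymers and an overexpressed reporter.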